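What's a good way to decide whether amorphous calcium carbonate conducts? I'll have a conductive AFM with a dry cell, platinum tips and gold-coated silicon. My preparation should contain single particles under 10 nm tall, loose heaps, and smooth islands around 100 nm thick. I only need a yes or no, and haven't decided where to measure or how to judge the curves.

Your choice of target sets the electrode spacing. At small spacings, an instrument may register current whatever lies in between, so the neatest specimen can be the least informative.

Your single particles could thus give a false yes. Leakage to the gold sometimes reaches about 20 nm, well past tunnelling distance, and no one knows why. Other labs get far lower limits, so determine your own.

Vacuum-dry your sample overnight alongside vaterite and gold references spanning its heights, all on the same substrate. Keeping tip type and settings constant, plot dI/dV near zero bias against contact height. Trust a sample's slope only above the height where vaterite flattens to noise and gold stays steep. Skip the heaps, whose poor internal contacts can give a false no, and base your answer on smooth islands above that cutoff.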